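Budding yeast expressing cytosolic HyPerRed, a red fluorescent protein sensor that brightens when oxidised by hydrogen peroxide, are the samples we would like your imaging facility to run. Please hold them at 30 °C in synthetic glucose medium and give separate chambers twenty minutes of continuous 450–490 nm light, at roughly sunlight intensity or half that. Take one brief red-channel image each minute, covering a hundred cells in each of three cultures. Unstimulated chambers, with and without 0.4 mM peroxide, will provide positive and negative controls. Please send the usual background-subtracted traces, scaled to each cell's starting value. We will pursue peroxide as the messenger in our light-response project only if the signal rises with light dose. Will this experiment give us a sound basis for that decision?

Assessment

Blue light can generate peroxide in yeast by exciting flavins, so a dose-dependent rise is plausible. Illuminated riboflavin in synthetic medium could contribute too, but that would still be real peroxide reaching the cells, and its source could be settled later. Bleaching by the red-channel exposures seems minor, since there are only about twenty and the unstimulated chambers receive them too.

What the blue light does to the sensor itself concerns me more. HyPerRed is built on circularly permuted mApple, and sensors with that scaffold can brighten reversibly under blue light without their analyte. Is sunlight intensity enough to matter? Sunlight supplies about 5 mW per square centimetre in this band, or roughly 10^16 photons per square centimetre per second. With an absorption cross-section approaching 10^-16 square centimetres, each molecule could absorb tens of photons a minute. Over twenty minutes that approaches a thousand excitations, so I must also ask how much sensor survives. Switching would raise the signal and bleaching would lower it, and a photon count cannot tell me which prevails.

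That part is known only from watching the sensor under such illumination, and the observations are few. Bleaching tends to dominate: traces hold level for a couple of minutes and then fall, faster in stronger light, even while peroxide rises. Your rule would read that as a reason to abandon peroxide. Neither control receives blue light, so neither would expose the loss. A variant lacking the reactive cysteine should fade similarly without responding to peroxide, and would reveal it.

I am fairly confident that the planned traces risk a false negative and cannot support your decision. Run peroxide-insensitive HyPerRed-C199S under identical illumination, and divide each scaled sensor trace by that variant's mean at the same intensity and time. Pursue peroxide if this ratio rises with dose, even when both raw signals decline.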